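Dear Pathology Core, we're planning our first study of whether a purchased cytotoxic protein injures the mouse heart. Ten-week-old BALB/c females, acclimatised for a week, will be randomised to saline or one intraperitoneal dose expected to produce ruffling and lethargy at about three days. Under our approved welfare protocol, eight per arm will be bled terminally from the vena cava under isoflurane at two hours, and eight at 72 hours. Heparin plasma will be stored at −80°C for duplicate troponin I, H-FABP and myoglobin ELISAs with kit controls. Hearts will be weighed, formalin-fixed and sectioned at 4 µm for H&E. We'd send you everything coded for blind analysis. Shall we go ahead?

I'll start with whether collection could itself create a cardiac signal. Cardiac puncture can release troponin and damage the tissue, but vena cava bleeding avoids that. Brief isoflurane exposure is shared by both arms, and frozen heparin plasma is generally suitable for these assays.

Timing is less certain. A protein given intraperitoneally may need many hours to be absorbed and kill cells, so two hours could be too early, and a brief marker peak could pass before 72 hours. Does illness at three days give me any reason to think the heart will still be leaking then? It gives very little. Ruffling and lethargy are general signs that may follow the initial damage by days. Plasma markers reflect recent release, so they could be high while the mice look well and back to normal once they are sick, even if the heart remains damaged. Nothing in this design samples that interval.

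I then ask whether histology would make up for it. H&E should show extensive necrosis, but subcellular damage or scattered dying cells can escape it, and heart weight is cruder still. With an untested protein, I cannot assume which kind of injury to expect. That leaves a real risk of wrongly concluding that the heart is spared.

I would revise the plan before starting, adding terminal bleeds at about 24 and 48 hours, and at 6–8 hours if feasible, each with saline controls bled identically. Troponin may fall early in one laboratory's model and persist in another's, so you need to check your own time course. I would also give troponin I the most weight, since the other two markers can come from skeletal muscle.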